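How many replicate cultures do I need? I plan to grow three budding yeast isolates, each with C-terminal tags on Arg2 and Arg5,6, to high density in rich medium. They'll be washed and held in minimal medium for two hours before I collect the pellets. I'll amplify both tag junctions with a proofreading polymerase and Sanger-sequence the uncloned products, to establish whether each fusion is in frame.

People often worry about polymerase errors, but rare miscopied molecules won't show when you sequence the whole product. More interesting is that you have two additions to a single enzyme assembly, where separately tolerable obstructions can add up to lost function. Your pair can cause arginine auxotrophy, even though precursor cleavage should spare Arg2's binding partner, and susceptibility depends on genotype. Your cells may well run short of arginine during the hold.

To mislead you, though, that defect would have to affect what you measure. You're reading DNA sequence, from cells that will already have grown. Two hours without arginine won't change a reading frame, so a starving isolate and a healthy one give the same answer.

One culture per isolate is enough. Amplify the two junctions from each, read all six products in both directions, and keep the isolates whose sequences match your design.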